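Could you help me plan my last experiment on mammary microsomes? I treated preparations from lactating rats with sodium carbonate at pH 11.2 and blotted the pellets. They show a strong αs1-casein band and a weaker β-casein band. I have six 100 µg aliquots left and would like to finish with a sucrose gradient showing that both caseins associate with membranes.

Change the extraction before running that gradient. Carbonate empties casein-filled vesicles incompletely, even when reinforced with saponin, DTT and 1 M KCl. The leftovers can float, so your β-casein could look bound without being so.

1. Prepare a micelle-dissociating buffer containing 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. Work at 4°C.
2. Dilute one aliquot five- to tenfold to 250 µl in it and leave it for 30 minutes.
3. Spin for an hour at 110,000 g, save the supernatant, and wash the pellet in 10 mM HEPES pH 7.4.
4. Bring the repelleted membranes to 60% sucrose, overlay with 40% and 10%, and spin for 15 hours at 35,000 g.
5. Blot everything beside an unpermeabilised aliquot.

Trust the result only if calnexin floats and soluble protein disulfide isomerase is essentially all released. I would expect some floating αs1-casein but no detectable floating β-casein. Support for preferring this buffer is qualitative, so process a spare aliquot with carbonate alongside.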